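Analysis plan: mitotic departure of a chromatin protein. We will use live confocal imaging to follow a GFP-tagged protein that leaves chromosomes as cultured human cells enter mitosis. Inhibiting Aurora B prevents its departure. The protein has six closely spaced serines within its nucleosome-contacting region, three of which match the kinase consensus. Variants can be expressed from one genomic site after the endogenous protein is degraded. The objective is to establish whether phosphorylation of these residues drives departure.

Because the candidate sites also contact the nucleosome, removing all six could weaken binding enough to clear chromosomes without phosphorylation. Imaging would then score that variant as normal, even if a smaller mutant remained trapped.

We will therefore image the following together: wild type, the consensus triple alanine, overlapping doubles within it, the triple plus one neighbour, the three other serines as alanines, the six-alanine variant and the consensus triple glutamate. No variant's analysis will depend on the six-alanine result.

The primary outcome is the metaphase ratio of chromosomal to cytoplasmic fluorescence at matched expression. Each variant will be compared separately with wild type, without assuming a trend with substitution count. The most retained will be examined for later mitotic defects and relief by glutamate, recognising that mimics can fail.

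Bypass will be suspected if the six-alanine protein is less phosphorylated by purified kinase yet clears better than a subset. As support for this mechanism is thin, we will test whether it still departs during Aurora B inhibition. Normal six-alanine clearance alone will be reported as inconclusive.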